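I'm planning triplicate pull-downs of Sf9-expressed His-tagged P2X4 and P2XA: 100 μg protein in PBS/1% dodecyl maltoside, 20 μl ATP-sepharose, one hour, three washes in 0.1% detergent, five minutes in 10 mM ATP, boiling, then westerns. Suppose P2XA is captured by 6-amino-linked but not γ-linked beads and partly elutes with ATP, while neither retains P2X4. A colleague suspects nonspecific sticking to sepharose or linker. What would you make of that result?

I'd start with what else the beads offer: agarose, a somewhat hydrophobic spacer and charged phosphates. A detergent-coated protein could stick to any of these, but both resins share the matrix and phosphates, so general stickiness should put P2XA on both, and probably P2X4 too. The spacers may differ, but sticking to one wouldn't readily explain release by ATP. The washes remain roughly ten times above dodecyl maltoside's critical micelle concentration, so precipitation onto the beads is unlikely.

Could the ATP be doing something else? At 10 mM it adds modest ionic strength to PBS, though unneutralised ATP could lower the pH appreciably. I'd make sure it is neutralised and contains detergent. Partial elution is unsurprising after five minutes, since a trimer can hold several tethered ligands and rebind.

I'd read this as good evidence that solubilised P2XA binds ATP in a linkage-dependent way, tolerating attachment at the 6-amino group but apparently not at the γ-phosphate. Nonspecific sticking fits poorly, and competition with free ATP during binding would confirm that. Provided P2X4 is visible in the input, its failure to bind means only that it isn't retained under these conditions, perhaps because both tethers obstruct binding or detergent impairs its folding.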